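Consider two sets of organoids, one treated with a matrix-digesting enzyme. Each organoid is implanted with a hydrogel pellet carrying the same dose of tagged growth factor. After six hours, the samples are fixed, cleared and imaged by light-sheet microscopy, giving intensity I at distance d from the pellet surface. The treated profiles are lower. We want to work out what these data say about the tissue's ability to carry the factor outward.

Protein present at time t left the pellet at various earlier times s. Assuming approximately linear transport and removal,

I(d,t) = ∫₀ᵗ q(s) G(d,t−s) ds,

where q is the release rate and G describes how tissue spreads and clears a pulse.

Attributing lower I entirely to G assumes comparable supply. Equal loading, however, fixes only the initial store. Tissue that empties the pellet faster can make q large early and small later, producing a profile that first exceeds control and then sinks beneath it.

Dividing by final pellet brightness does not generally recover G, because the integral contains the whole history of q. One depleted endpoint therefore leaves two inseparable unknowns.

It follows that we must observe the source over time. Fix parallel groups at, say, one, two and six hours. Measure an unsaturated shell just inside each pellet's surface, measure tissue shells separately, and subtract blank-pellet backgrounds. Compare pellets first, then compare profile areas and slopes at early times when pellets still match. Brightness is only a proxy for supply, and the usable window must be found experimentally.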